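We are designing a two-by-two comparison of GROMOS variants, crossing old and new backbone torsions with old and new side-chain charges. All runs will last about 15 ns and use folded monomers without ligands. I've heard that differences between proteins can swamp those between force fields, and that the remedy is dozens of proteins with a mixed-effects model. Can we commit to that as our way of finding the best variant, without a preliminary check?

Do a small check first. Proteins, and even starting velocities, do shift these metrics more than related GROMOS variants do. A large panel is a sensible response, though it may still leave you without a best variant, and trade-offs between metrics survive dozens of proteins.

Run five diverse proteins in triplicate under all four variants, comparing RMSD, hydrogen bonds, surface area, secondary structure and NOEs within each protein. Accept a consistent leader provisionally. If the leader depends on the protein, expand, modelling variant as fixed and protein and nested replicate as random.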